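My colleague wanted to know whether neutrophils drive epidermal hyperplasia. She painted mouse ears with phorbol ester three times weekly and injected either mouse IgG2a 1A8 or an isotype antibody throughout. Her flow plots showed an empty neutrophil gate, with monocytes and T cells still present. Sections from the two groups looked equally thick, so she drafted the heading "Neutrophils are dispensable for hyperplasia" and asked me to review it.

"Dispensable" would treat these mice as though neutrophil loss were their only change. This antibody can also raise monocytes in blood and inflamed skin, and finding them "still present" does not exclude that. Extra monocytes might maintain thickening. Such compensation is unproven, but her experiment cannot yet dismiss it.

I asked for both populations as cells per microliter across dosing and per ear at harvest, gated without the masked Ly6G marker. Frequencies will not do, since removing half the leukocytes doubles everyone else's share. She should divide the counts by those of her inflamed controls and attach confidence intervals.

If monocytes clearly held steady and neutrophils stayed down, her heading stands. If monocytes expanded, she needs another regimen, such as rat 1A8 with its own isotype group. That antibody can deplete poorly, so she must demonstrate both substantial neutrophil loss in the ear and unchanged monocytes, or move to genetic neutropenia. Unaltered thickening under both regimens would support her claim. Thinner epidermis with only the rat antibody would suggest compensation.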